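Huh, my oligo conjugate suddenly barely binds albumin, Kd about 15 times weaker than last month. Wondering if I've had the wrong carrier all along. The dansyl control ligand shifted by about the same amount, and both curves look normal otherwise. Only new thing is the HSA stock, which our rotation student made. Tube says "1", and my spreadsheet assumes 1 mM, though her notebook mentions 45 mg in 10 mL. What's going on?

Your HSA stock is almost certainly about 15 times more dilute than the spreadsheet assumes. At 66.5 kDa, 45 mg in 10 mL is 4.5 mg/mL, or 68 µM, which is 14.8-fold below 1 mM. That would inflate both Kd values equally and leave the curves looking normal, so there's no reason to doubt albumin as the carrier.

To confirm, dilute the stock tenfold and read A280 against buffer. With a 1 cm path, expect about 0.24 for 68 µM, whereas 1 mM would be around 3.5 and probably off scale. Ask her what the "1" means too, as it may just be a tube number.

If the reading agrees, enter the measured concentration and refit. You shouldn't need to repeat anything unless the curves stop short of a plateau, which they may with so much less albumin. Correct any other experiments that used this tube, and relabel it with concentration, units and date. A true 1 mM stock needs 665 mg in a final 10 mL.

If it unexpectedly reads near 1 mM, check whether she used the same fatty-acid-free grade as before, since bound fatty acids can weaken binding, and compare it with a fresh stock using the dansyl control.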